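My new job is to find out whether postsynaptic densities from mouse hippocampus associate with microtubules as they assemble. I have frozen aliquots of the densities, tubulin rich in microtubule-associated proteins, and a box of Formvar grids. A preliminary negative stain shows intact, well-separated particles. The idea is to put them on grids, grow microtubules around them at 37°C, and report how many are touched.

A touch is informative only if the film itself holds very few microtubules. My instinct would be to block on ice and go straight to polymerization, but cold-blocked Formvar can still retain plenty once warm, creating accidental contacts. Perhaps heat exposes new sites. Prewarming in buffer supplies nothing to cover them, so the essential step is another block at 37°C.

1. I will adsorb the densities on ice for 10–15 minutes.
2. Still on ice, I will block for 10 minutes with 10% normal goat serum plus 1:100 protease inhibitors, then for 3 minutes with 5% bovine serum albumin, both in 20 mM Tris-buffered saline, pH 7.5.
3. I will rinse in cold 80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA.
4. I will repeat the serum block for 15 minutes at 37°C, keeping the inhibitors to limit proteolysis, and rinse briefly.
5. I will float each grid on cold 2 mg/mL tubulin with 1 mM GTP and 5% glycerol, then move it to a humid 37°C chamber.
6. About 5 minutes later, before filaments crowd the field, I will fix in 1% glutaraldehyde for 5 minutes at room temperature, rinse, and negatively stain.

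Evidence for the warm block is largely qualitative, so before scoring I will count microtubules in random fields on sample-free grids given no block, cold blocks, or the full sequence. The first verifies assembly. The last must be nearly bare, or I will extend step 4 and check again.

Identically blocked latex beads of matching size will estimate remaining chance contacts. Tubulin alone will reveal mesh-like lookalikes and set my size cutoff, provisionally 200 nm. Densities with GTP alone will reveal nucleotide damage.

If densities are contacted more often than beads, that supports association, although I cannot separate capture from nucleation.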